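A pharmacologist would expect an inhibitor's inactive twin to supply a fair background. Yet PIR3.5, the control for IPA-3, kills more cells than IPA-3 does in certain leukaemia lines. Nobody knows why, and that death cannot sensibly be subtracted.

Similarly, uncoated plastic can deplete suspended bacteria, probably by adhesion, although plastic bearing a light-activated disinfectant depletes few in darkness. Using the uncoated loss as background understates killing. Both controls contribute something that the test need not share.

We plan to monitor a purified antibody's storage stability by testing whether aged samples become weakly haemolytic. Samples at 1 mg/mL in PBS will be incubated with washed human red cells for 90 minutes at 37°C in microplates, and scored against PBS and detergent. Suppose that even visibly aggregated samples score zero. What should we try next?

Question the lone baseline first, since any damage unique to it cancels real signal. PBS corresponds to the uncoated plastic: washed red cells can lyse in it, while protein can protect them, probably by coating surfaces and membranes. We could thus overlook deterioration or abandon a usable assay. Equality with PBS does not prove zero haemolysis. With no dark state to serve as a control, use an inert protein.

1. Prepare bovine serum albumin (BSA) in the antibody's buffer, with both molar and mass matches.
2. Run it beside aged antibody, fresh antibody, PBS and detergent.
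3. Calculate 100 × (sample − BSA) / (detergent − BSA), reporting PBS separately.
4. Confirm small excesses with a dose series and a second inert protein.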